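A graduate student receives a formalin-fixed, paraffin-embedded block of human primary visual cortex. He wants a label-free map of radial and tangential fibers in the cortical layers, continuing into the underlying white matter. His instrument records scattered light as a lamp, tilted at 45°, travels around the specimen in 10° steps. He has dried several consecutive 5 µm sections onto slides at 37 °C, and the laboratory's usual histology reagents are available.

Scan the sections as they are, with the paraffin in place.

**1. Why should he skip the customary xylene bath?**

Scattering requires refractive index differences, which wax probably enhances around fibers. Once dewaxed, the section becomes almost transparent. White matter can still be mapped, but cortical orientations vanish into noise, and a later stain retrieves only part of them.

**2. How does he obtain the map?**

He cleans the bare glass, adjusts exposure on the strongly scattering waxed section, and records the whole rotation at that setting. He divides each frame by a blurred, normalized diffuser frame taken at the same angle. At each pixel, two peaks about 180° apart give the orientation (φ₁ + φ₂)/2, modulo 180°. Crossing radial and tangential fibers can produce two pairs.

**3. What should he verify before staining?**

He should find clear peak pairs in the cortex itself, with locally coherent directions that reappear in consecutive sections. Evidence for the wax advantage is still slight, and a good white matter map cannot show that the cortex was measured well.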